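Feeding a missing lipid to mutant worms is intended to reveal whether its absence causes their arrested development. Yet a free fatty acid mixed into food just before plating may do nothing, while an equal dose of its methyl ester helps. The ester possibly passes through membranes more easily.

Staining tadpole tails for RNA has a related weakness. The notochord, a poorly permeable rod, admits reagents when newly cut and resists them once healed, so a gene appears to switch off. In each case, a failure of delivery can pass for a biological finding.

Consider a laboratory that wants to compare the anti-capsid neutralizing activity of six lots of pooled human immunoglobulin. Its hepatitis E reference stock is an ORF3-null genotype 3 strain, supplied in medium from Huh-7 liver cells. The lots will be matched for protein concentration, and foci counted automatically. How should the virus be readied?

This comparison also presumes delivery, and an intervening layer would depress every result. Immunoglobulin takes the place of the lipid or stain, and any envelope on the virus that of the healed wound. Potent lots could be rated useless. Antibodies cannot be swapped for a permeant version, so the remedy follows the tadpole, in which the specimen is opened.

Loss of ORF3 does not ensure an exposed capsid. PLC/PRF/5 cells release the mutant quasi-enveloped, at near wild-type RNA levels. The outcome depends on the producer line, so a Huh-7 stock should be presumed enveloped until checked.

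Incubate it in 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at 50 kDa, and titrate the retained virus. Compare it with a mock-treated portion, using control sera and an iodixanol gradient. Removing an envelope should increase both neutralization and density. Omit detergent only if untreated virus is already dense and equally well neutralized.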